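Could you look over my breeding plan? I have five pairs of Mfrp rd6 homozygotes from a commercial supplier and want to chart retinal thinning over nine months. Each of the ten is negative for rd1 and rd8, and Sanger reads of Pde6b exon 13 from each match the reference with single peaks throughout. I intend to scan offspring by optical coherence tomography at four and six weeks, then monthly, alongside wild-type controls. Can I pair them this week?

Yes, go ahead and pair them. Purchased rd6 mice can cause trouble when their only Pde6b test is the exon 7 assay for rd1. That leaves rd10 undetected, and two carriers can then produce pups that lose the outer nuclear layer by six weeks. However, rd10 lies in exon 13, and you have clean reference reads of that exon from every founder. They do not carry it, so you need no further founder testing or cleanup crosses.

Run the time course as you planned. Measure outer retinal thickness at a consistent distance from the optic nerve head, use controls matched for age and background, and house both groups under the same lighting. Include offspring from all five pairs, and account for litter and repeated measurements in your analysis.

Expect modest early thinning, with the outer nuclear layer still present at six weeks and declining slowly afterward. You can read that course as the rd6 phenotype. Your scheduled scans already provide the routine check on early litters. Archive the founder DNA, and give any future imports the same tests.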